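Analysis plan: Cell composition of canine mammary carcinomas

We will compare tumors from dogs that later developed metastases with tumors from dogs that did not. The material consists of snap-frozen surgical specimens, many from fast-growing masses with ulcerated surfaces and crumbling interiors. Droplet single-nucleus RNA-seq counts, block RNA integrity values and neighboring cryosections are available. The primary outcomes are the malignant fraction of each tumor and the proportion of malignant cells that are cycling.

Both outcomes depend on retaining nuclei from regions that were dying in the animal. Such regions can give high mitochondrial fractions despite intact RNA, so the customary 5% limit could selectively delete tumor cells.

After ambient correction, doublet removal and initial floors of 500 UMIs and 300 genes, we will therefore exclude only nuclei whose mitochondrial UMIs exceed 50% of their total. Losses under 5%, 10% and 20% limits will be listed per dog.

Clustering will follow SCTransform with mitochondrial percentage regressed out, initially without integration. Any mitochondria-rich group will be labeled separately and subclustered for lineage, proliferation and inferred copy number.

We will retain it if it has identifiable lineages, adequate counts, good block RNA (preferably RIN 7 or higher) and support from cleaved caspase-3 staining. Staining will weigh most because it bypasses nuclear extraction. Unidentifiable low-complexity clusters will be removed, and signal that tracks poor preparation will be filtered strictly.

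The ceiling is borrowed from limited human experience, so both outcomes will be calculated with and without these nuclei.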